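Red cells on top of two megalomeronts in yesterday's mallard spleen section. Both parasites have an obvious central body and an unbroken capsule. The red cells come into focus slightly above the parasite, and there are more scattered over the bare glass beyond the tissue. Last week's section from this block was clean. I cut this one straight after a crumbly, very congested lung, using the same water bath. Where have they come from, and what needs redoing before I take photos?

They are almost certainly carry-over from the lung. Crumbly, congested tissue sheds red cells into the water bath, and these settle on the next section as you lift it. Cells above the focal plane and on bare glass, with intact capsules and a clean earlier section, all point to debris rather than haemorrhage into the megalomeronts.

The same debris can travel on the blade, forceps or brush. Less likely, the spleen shed its own blood during cutting, or loose cells transferred in the staining dishes. Look at the bare glass for scraps of lung, and check other slides from yesterday. If only those cut after the lung are affected, that points to the bath or tools, while cells on slides cut earlier but stained in the same rack point to the reagents.

Only the section needs redoing. Empty and wipe the bath, refill it with fresh distilled water at about 40 to 45 °C, clean the tools and blade holder, and fit a new blade. Chill the block on clean ice, align it carefully and take three or four sections at 3 to 4 µm with minimal trimming, so you don't cut through the central bodies. Dip a blank slide in the bath beforehand and stain it alongside. If it picks up cells, clean again and filter or replace the staining solutions. If it is clean but the recut still has loose cells, soak the spleen block face on wet ice for 10 to 15 minutes and cut more slowly.

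Keep yesterday's slide, since those two parasites may look less good deeper in. If so, photograph last week's section, or use yesterday's with the overlying cells noted in the legend and left unretouched. In future, cut bloody or friable blocks last and skim the water with a tissue between blocks.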